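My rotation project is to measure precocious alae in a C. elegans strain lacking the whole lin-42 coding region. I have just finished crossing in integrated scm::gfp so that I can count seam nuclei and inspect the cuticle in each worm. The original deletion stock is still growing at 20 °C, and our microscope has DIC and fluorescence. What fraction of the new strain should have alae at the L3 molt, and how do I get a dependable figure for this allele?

Expect almost none in the new strain, even though nearly all unmarked nulls should have some alae. The scm::gfp reporter can strongly suppress this phenotype, so scoring only green animals would make a severe allele look mild. The usual checks will not warn you. Marked mutants still have 16 seam cells per side, and wild-type carriers have no early alae to suppress.

1. Take your baseline from the original deletion stock using DIC. Record absent, partial and complete alae separately, since overall penetrance can hide differences in completeness.

2. Grow every strain alike. Hatch eggs directly onto food at low density, because starvation also weakens lin-42 phenotypes. Roughly three quarters will arrest as young larvae, so plate more than four times the number you intend to score.

3. Check your staging by following individuals through their molts. In nulls that keep growing, vulval invagination marks the L3 molt.

4. Score marked and unmarked mutants side by side. Run Fisher's exact test on both the any-alae and complete-alae fractions. About 20 per genotype will reveal gross suppression. Estimating a fraction near 50% within ten percentage points takes about 100, which means more than 400 eggs.

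5. If the strains differ, count nuclei in the green strain and score alae in the original. To get both from one worm, try elt-5::his-24::mCherry, which appears to preserve the phenotype, and repeat step 4. Avoid mlt-10::gfp, which also suppresses it. All three are hypodermal, so expression pattern is no guide.

6. Confirm any later suppressor or rescue without the reporter. For weak rescue by a multicopy transgene, include a promoter-only array.

The evidence is limited to alae in one null allele, so let your own comparison settle the size of the effect. Extra promoter copies may soak up a factor needed for early alae, but that explanation is untested.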